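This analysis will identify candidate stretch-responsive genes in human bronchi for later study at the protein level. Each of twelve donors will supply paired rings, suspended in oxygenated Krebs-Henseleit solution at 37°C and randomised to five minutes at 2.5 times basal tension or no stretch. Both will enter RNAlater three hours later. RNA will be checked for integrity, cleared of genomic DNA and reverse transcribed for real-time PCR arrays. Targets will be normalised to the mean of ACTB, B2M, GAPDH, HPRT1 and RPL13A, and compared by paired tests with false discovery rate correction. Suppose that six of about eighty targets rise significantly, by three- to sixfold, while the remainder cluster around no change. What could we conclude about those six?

Reference-gene normalisation is best suited to uniform material, such as cultured cells, and assumes that the references stay steady and that the compared samples contain similar cells. A bronchial ring is a surgically handled mixture of epithelium, muscle, glands and cartilage, so both assumptions deserve examination.

Stretch or hours in the bath could alter the references. ACTB can respond to mechanical signals, and GAPDH to hypoxia. However, both rings spend the same time in the bath, so shared drift cancels within each donor. A stretch-specific artefact would need to lower the five-gene mean by roughly 1.6 to 2.6 cycles' worth of expression, whereas even a twofold change in one reference moves it by only 0.2 cycles. Such an artefact would also lift every target together. With about 74 targets centred on no change, an appreciable normalisation shift is very unlikely.

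Cell composition could also differ, particularly if stretching sheds epithelium and enriches transcripts from deeper layers. Yet a threefold enrichment would require losing roughly two thirds of the reference RNA, which should move many other targets up or down. The otherwise flat profile argues against this, and randomisation prevents natural differences between rings from consistently favouring one treatment. Three hours is too short for substantial proliferation, but ample for transcriptional induction.

The six can therefore be accepted as candidate stretch-responsive genes, whose transcripts are three- to sixfold more abundant in isolated human bronchi three hours after a brief stretch than in matched controls. The experiment does not identify the responding cells or distinguish direct mechanosensing from a response to released mediators. It does justify taking all six forward to the planned protein study.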